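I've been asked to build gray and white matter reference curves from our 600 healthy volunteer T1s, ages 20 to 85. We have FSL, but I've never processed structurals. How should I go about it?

I'd measure volumes with FSL's FAST, then fit centile curves with GAMLSS in R.

1. Convert DICOMs with dcm2niix and tabulate age, sex, scanner and protocol. Check numbers per decade, since sparse ages give unreliable outer centiles.
2. Pilot fsl_anat on 20 scans spanning the age range. It handles cropping, bias correction, brain extraction and prior-free FAST, and --nosubcortseg saves time. Then run all 600 with fixed settings. Avoid MNI tissue priors, which can bias FAST even as initialization.
3. Inspect every overlay using slicesdir, looking for motion, lost cortex and retained dura. White matter lesions can be labeled gray in older people, so fill substantial ones with lesion_filling and a lesion mask.
4. Age-matched priors may improve gray matter accuracy. Nonlinearly align and average your prior-free maps by decade, then resegment with these priors (-A, transform via -a), keeping them active throughout (-P). Check the gain against manual labels, especially in older people, where it's less certain.
5. Run fslstats with -M -V on the native-space partial volume maps (pve_1 is gray, pve_2 is white). Multiply the mean by the volume in cubic millimeters and divide by 1,000 for mL.
6. Model the median and spread as smooth functions of age, including sex and any scanner differences. Make versions with and without head size adjustment, using SIENAX's scaling factor.
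7. Bootstrap confidence bands and cross-validate, checking that about 5% fall below the fifth centile.

Expect gray matter to decline steadily and white matter to peak around 30 to 50. If lesions are common, FreeSurfer's SAMSEG handles them better. Either way, the curves apply only to comparable scans processed with the same pipeline.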